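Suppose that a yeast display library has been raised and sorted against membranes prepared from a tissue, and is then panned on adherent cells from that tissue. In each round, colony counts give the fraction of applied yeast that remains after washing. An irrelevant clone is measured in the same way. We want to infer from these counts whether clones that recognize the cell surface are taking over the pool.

Tissue membranes can include extracellular matrix, so let s and m be the fractions of surface and matrix binders. Monolayers expose both kinds of antigen and capture these clones with probabilities p and q. With background b, recovery is approximately

R(cells) = ps + qm + b.

The irrelevant clone estimates only b. Exceeding it therefore reveals nothing about whether s or m is larger. Separating them requires a substrate with the same matrix but no cells, namely a decellularized target culture. If that captures matrix binders with probability k, then

R(matrix) = km + b.

Transferring only its unbound yeast to cells multiplies the odds s/m by roughly p/[q(1 − k)] per round, ignoring background, compared with p/q for direct panning. Collagen lacks most matrix antigens, so its k is probably small. The gain also compounds, so late subtraction forfeits much of it.

Hence, pan on target-cell matrix and then on cells in every round from the first. Continue until R(cells)/R(matrix) is well above one and R(cells) clearly exceeds b. If R(matrix) is already near b, subtraction is unnecessary. This model is idealized and the real gain is not well established, so verify individual clones on both substrates.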